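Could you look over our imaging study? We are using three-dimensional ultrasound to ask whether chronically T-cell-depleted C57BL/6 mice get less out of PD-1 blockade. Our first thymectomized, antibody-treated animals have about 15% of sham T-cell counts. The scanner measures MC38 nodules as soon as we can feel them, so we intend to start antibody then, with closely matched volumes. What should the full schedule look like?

Reconsider your starting size first. The few T cells these mice retain are functional and can suffice against a barely palpable MC38 tumor. Both hosts may respond, however precisely you match and measure volumes.

Begin with a pilot of anti-PD-1 alone versus isotype at several sizes, including 100–200 mm³. Larger MC38 tumors respond in some laboratories and resist in others, for unknown reasons. Include depleted animals, since a sham response cannot tell you whether the hosts differ. If one size separates them, use it.

Otherwise, particularly if advanced tumors resist even in shams, add chemoradiotherapy. It probably releases antigen and makes T-cell expansion limiting, so shams can benefit from blockade while severely depleted mice do not.

1. Give 200 µg anti-Thy1.2 intraperitoneally a week before thymectomy. Wait six weeks and confirm counts below 20% of normal.
2. Implant 100,000 MC38 cells subcutaneously in the thigh.
3. At 100–150 mm³, randomize each host group to anti-PD-1 or isotype. This window uses caliper length × width²/2, so calibrate your scans against that.
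4. On that day, day 0, give all four arms 12 Gy locally with the body shielded, plus cisplatin once at 4 mg/kg intraperitoneally.
5. Inject antibody at 10 mg/kg intraperitoneally on days 2, 5 and 8.
6. Scan three times weekly until your approved humane endpoint. Test host × treatment × time on log volume in a mixed model.
7. In separate mice on days 6, 9 and 12, count PD-1-positive and PD-1-negative tumor CD8 cells, and absolute CD44-positive, PD-1-positive CD8 cells in draining nodes. Totals and percentages can conceal losses.

Support for this regimen is limited, so first check that chemoradiotherapy only delays sham tumors and that anti-PD-1 adds clear benefit. If both hosts benefit equally, try a harder setting. Report every setting, and confine conclusions from this regimen to blockade after chemoradiotherapy.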